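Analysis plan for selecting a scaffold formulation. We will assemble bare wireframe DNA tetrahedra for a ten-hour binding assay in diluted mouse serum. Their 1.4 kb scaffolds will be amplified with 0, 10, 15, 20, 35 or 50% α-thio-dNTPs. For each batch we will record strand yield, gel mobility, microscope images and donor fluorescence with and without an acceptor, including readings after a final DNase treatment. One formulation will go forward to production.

Selection will rest on folding and survival, because heavily substituted scaffolds amplify adequately yet assemble badly. We will exclude batches showing more unfolded scaffold than the unmodified control, without attempting rescue with extra staples. The remainder will be ranked by ten-hour intact fraction, (E − E_digested)/(E_initial − E_digested), where E is one minus the ratio of donor intensity with acceptor to that without. We anticipate a peak near 15–20%, roughly doubling survival, with folding impaired at 35% and poor at 50%. Evidence across geometries is thin, so our own measurements may override the 20% default.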